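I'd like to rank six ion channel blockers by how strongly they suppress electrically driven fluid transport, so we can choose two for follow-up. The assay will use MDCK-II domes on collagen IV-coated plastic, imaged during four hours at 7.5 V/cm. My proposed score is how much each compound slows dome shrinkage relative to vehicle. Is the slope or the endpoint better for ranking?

Either could reward a compound that merely reduces leakage or collapse. These domes deflate while the monolayer migrates in the field, and inflate where PI3K inhibition halts it.

Preincubate with 25 µM LY294002 for an hour at 37 °C and keep perfusing it. Choose domes with almost immobile surroundings before viewing volumes. For each blocker and vehicle, subtract the volume change of identically drugged domes without a field. Rank blockers by how much they reduce that extra inflation, and describe the ranking as effects on volume under PI3K inhibition.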